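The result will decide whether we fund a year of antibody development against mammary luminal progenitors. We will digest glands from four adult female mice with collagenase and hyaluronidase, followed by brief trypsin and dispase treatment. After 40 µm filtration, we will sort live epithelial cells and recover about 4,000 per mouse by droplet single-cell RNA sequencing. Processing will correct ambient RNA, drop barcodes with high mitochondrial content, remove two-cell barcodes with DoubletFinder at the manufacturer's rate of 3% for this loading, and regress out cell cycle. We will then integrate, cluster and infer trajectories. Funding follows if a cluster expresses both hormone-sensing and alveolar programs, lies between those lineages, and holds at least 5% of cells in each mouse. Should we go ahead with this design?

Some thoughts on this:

A cluster that expresses both programs and sits between the lineages could be a progenitor, but a hormone-sensing cell sharing a droplet with an alveolar cell would look much the same. Trajectory inference would place either in the middle, so I need to know whether an artifact could reach 5%.

Chance co-encapsulation seems insufficient. Even if the two lineages each made up half the sample, only half of the 3% random doublets would be mixed, giving 1.5% before removal. Ambient RNA also worries me little. Milk protein transcripts can leak abundantly, but they spread across droplets generally, and after correction they are unlikely to create a distinct cluster carrying two full programs.

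Cells that never separated are another matter. Hormone-sensing and alveolar cells are neighbors in the luminal layer, joined by tight junctions and desmosomes, and brief trypsin may leave some attached. Two cells of roughly 10 µm each pass easily through a 40 µm filter and sort as live and epithelial. Ordinary singlet gating would reduce their number, though compact pairs can slip through. The manufacturer's rate counts none of these.

With 4,000 barcodes, DoubletFinder set to 3% removes about 120, however many doublets exist. If attached mixed pairs made up 8%, there would be 320, and even perfectly targeted removal would leave 200, enough to meet the threshold. Because all four mice undergo the same digestion, the artifact could recur in each. I cannot tell how common such pairs will be, but I am confident they could satisfy every funding criterion.

I would run the sequencing, but would not release the money on this rule alone. Gate stringently for singlets and inspect a sorted aliquot from each mouse under the microscope to count remaining pairs. Then make funding conditional on RNA in situ staining of intact glands, with membrane and nuclear labels, showing both programs inside individual cells at a comparable frequency.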